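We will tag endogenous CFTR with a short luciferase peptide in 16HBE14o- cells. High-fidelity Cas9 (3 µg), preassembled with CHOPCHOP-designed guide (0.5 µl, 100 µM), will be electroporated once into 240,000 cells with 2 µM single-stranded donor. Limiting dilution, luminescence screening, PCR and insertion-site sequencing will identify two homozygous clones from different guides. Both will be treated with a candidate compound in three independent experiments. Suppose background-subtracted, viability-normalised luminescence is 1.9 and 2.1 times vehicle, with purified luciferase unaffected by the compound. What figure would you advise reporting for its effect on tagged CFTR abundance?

Let's imagine that we report a doubling and it proves wrong, then ask what could have slipped past our checks. Insertion-site sequencing cannot see cuts elsewhere in the genome, so one clone might carry a mutation that alters protein turnover or its response to the compound. But we used high-fidelity Cas9 as a single, short-lived dose of protein and guide, which keeps such cutting low. Our clones also come from different guides, which have largely different off-target sites. To create this result, two unrelated accidents would have to produce almost the same drug response. Each clone is compared with its own vehicle too, so a mutation that merely shifts baseline expression cancels. We can set that explanation aside.

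Next we ask whether light could double without more tagged protein. Direct enhancement or stabilisation of the luciferase is the obvious route, and the purified enzyme control argues against it. The viability denominator is another route, but it would have to read about half its true value to manufacture the whole effect. That would be a conspicuous drop in the raw viability readings, and nothing here suggests one. With background removed and detection reagent in excess, light from endogenous amounts of tag should be close to proportional to the amount accessible to that reagent.

So we should report an approximately 2.0-fold increase in tagged CFTR abundance relative to vehicle, or about a 100% increase, as measured by viability-normalised luminescence. We give the two clone values, 1.9 and 2.1, alongside it, with uncertainty calculated from the independent experiments. We also state the dose, exposure time and detection format, since a lytic assay measures total tagged protein and an intact-cell assay with an external tag measures the surface pool.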